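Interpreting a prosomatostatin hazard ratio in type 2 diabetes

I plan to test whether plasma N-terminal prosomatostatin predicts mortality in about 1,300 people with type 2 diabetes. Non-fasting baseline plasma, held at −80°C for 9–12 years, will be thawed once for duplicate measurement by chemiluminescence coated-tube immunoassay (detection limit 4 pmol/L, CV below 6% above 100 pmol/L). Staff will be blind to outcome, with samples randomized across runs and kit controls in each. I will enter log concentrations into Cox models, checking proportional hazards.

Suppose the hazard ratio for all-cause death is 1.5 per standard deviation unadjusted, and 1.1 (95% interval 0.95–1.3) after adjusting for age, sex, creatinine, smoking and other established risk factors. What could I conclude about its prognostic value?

My first question is whether a decade in the freezer and one thaw could have erased a real association. At −80°C, proteolysis is practically halted, and a single thaw gives only a brief opportunity for degradation or aggregation of a fragment chosen for being more stable than somatostatin itself. A uniform loss, even of 20%, would merely shift every log concentration equally and leave the hazard ratio untouched. I expect concentrations of roughly several hundred pmol/L, so they would remain far above the detection limit.

Uneven loss matters more. If the between-person standard deviation of log concentration is roughly 0.4, its variance is 0.16. A 6% assay CV adds about 0.004, and a generous 10% scatter from storage adds 0.01. Together they shrink the log hazard ratio by about a tenth, perhaps slightly more after adjustment, turning a true 1.11 or 1.12 into 1.10. To conceal a true 1.3, noise would have to make up nearly two thirds of the variance left after adjustment, which I find implausible.

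I also wonder about non-fasting sampling, since meals stimulate somatostatin secretion. A longer-lived precursor fragment should smooth those swings, and the crude ratio of 1.5 shows that substantial signal survives. The fall on adjustment has a simpler explanation: such peptides tend to accumulate as renal clearance declines, and age and kidney function both predict death.

I would conclude that higher N-terminal prosomatostatin marks higher mortality, but that established risk factors account for most of the association, roughly three quarters on the log scale. Independent prognostic value has not been shown, although the interval leaves room for up to about 30% higher hazard per standard deviation. I would report both estimates and the change in C-statistic on adding the marker, expecting little improvement.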